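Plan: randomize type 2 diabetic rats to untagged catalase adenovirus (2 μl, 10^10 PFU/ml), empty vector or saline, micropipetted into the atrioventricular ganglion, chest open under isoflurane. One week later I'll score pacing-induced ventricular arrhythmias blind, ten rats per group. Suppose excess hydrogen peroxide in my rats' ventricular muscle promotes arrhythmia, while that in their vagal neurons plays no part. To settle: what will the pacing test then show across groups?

Under the stated supposition, removing hydrogen peroxide from vagal neurons does nothing to arrhythmia. Catalase could protect only by lowering peroxide in enough ventricular muscle to change its response to pacing.

The main possibility is leakage from the ganglion, since adenovirus readily transduces cardiac myocytes and untagged catalase gives no direct sign of where it went. The dose, however, is only 2 × 10^7 PFU in 2 μl, placed in an epicardial fat pad at the back of the heart near the atria. The ventricles contain roughly a gram of tissue and tens of millions of myocytes. Even the whole dose would supply only around one infectious unit per myocyte, and just a fraction would escape. Connective tissue and the epicardium restrict penetration, while virus entering the blood is diluted and largely cleared by the liver. A small patch of neighbouring muscle may well express catalase, but protection would require broad ventricular coverage or a chance hit on a critical arrhythmogenic site. Neither is likely in a diffusely diabetic heart.

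Nor should the transduced patch act as a useful peroxide sink. Catalase remains inside the cells that make it, and although peroxide crosses membranes, it is consumed over short distances. Muscle millimetres away would retain its excess.

Thoracotomy and viral inflammation could also alter inducibility. Surgery is common to all groups, however, and inflammation from such a small injection should be local and similar with both vectors. Any appreciable vector effect would appear as empty vector differing from saline.

The pacing test should therefore show similar arrhythmia inducibility and scores in the catalase, empty-vector and saline groups, with all three retaining their diabetic susceptibility. That null result would not count against a role for ventricular peroxide, because the treatment would have left it essentially unchanged.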